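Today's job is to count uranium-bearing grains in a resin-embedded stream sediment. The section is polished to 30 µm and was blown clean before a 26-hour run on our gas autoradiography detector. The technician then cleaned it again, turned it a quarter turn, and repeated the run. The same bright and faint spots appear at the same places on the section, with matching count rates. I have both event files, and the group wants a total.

Long-lived grains emit at a constant rate, whereas air pocket signals tend to grow for hours and then flatten. That difference is essential in sections over about 100 µm thick, where pockets can imitate faint grains and follow a turned sample.

This section is only 30 µm, so pockets are not a realistic explanation. Loose dust or detector discharges would hardly return at identical sample positions and rates after cleaning and turning. I will accept the technician's check, count the reproducible spots as usual, and record the total as detected grains, alongside the thickness.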